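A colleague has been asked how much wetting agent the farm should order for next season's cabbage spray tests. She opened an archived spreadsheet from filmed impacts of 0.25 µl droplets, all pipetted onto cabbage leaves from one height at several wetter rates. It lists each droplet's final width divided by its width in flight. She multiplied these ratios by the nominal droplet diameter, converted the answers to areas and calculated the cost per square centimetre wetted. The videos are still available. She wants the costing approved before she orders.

Ratios like these arise when software divides a footprint's width by the imaged diameter of the falling droplet, including any air inside it. Pipetted surfactant droplets can hold bubbles, more often in stronger mixtures, so their ratios may shrink even as their footprints grow. Multiplying by a nominal diameter carries that error into the costing. By geometry, a droplet that is one-quarter air has its area understated by about a sixth.

The order should wait for a recalculation. She should multiply each ratio by that droplet's own imaged diameter to recover the width D, then take A = πD²/4, or preferably trace overhead footprints at one settled time. The cost of each rate increase should be set against the area it adds. Any normalising diameter should come from the volume, as (6V/π)^(1/3) = 0.782 mm.

Support for the bubble effect is narrow, so she should look for bubbles in the videos and repeat the costing without those droplets. If imaged diameters match 0.782 mm, her arithmetic stands. Either way, coverage from a real nozzle needs its own check.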